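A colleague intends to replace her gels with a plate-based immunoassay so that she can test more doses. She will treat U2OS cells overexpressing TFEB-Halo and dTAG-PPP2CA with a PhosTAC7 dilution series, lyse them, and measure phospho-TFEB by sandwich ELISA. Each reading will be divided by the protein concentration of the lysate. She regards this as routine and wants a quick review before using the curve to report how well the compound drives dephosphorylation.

The plan needs a different bridge and a different denominator. In these cells, PhosTAC7 and the related chloroalkane HDPIC reduce TFEB-Halo as the dose climbs, without the faster gel migration that marks dephosphorylation. A well containing less TFEB gives less phospho-signal even if the phosphorylated fraction is unchanged. Bulk lysate protein does not track the loss of one fusion, so her plate could yield a persuasive curve from depletion alone.

She should proceed as follows.

1. Replace the constructs with TFEB-dTAG and bromoTAG-PPP2CA, and use BDPIC as the bridge. Retagging is necessary because BDPIC does not bind HaloTag.
2. Prepare matching cells with the inactive H118Q form of the phosphatase.
3. Treat both lines with vehicle or BDPIC, including 100 nM for two hours in the series.
4. Measure phospho-TFEB and total TFEB in aliquots of each lysate, within each assay's linear range.
5. Divide the phospho reading by the total reading, and plot both this ratio and total TFEB against dose.
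6. Attribute a falling ratio to the recruited enzyme only if the fall needs BDPIC and is absent with H118Q.

Is this sure to work? She can rely on the pairing, since BDPIC dephosphorylates overexpressed TFEB in U2OS cells and outperforms both Halo bridges. She can also rely on the ratio to account for how much TFEB is present. What she cannot assume is that her antibody's site will lose all its phosphate, so the size of the response has to come from her measurements. The explanation for the Halo loss is also unsettled. Covalent attachment may destabilise the fusion, or the compounds may lower expression or harm cells. Her choice does not depend on that answer, and she should order the new constructs and a total TFEB assay before running any plates.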